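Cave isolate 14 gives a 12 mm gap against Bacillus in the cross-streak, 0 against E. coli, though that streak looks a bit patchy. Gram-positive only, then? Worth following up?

Yes, follow it up, since 12 mm against Bacillus is a good primary hit. It may well be Gram-positive only, but for now I'd record "E. coli inconclusive, repeat needed". Patchiness usually means a thin or uneven inoculum. Occasionally, though, an indicator grows beside a producer yet is inhibited farther out, so call it negative only when the whole streak matches a control.

Repeat on two or three plates, swabbing fresh suspensions at 0.5 McFarland, and include a plate with no producer. If E. coli is patchy there too, look at the culture, swabbing or medium. If it thins only with isolate 14, beside the band or at a consistent distance from it, you may have activity, so try agar plugs or a dilution series of concentrated extract on a lawn.

Add Staphylococcus aureus if your lab handles it, and a permeable or efflux-deficient E. coli, such as a tolC mutant. Inhibition of the mutant alone would suggest that the compound simply fails to accumulate in normal E. coli.

Activity against Bacillus is common and often comes from known compounds, so get a 16S identification and check that cell-free broth or extract is active before investing in chemistry. Freeze a stock in 20% glycerol now, as production can fade with subculturing.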